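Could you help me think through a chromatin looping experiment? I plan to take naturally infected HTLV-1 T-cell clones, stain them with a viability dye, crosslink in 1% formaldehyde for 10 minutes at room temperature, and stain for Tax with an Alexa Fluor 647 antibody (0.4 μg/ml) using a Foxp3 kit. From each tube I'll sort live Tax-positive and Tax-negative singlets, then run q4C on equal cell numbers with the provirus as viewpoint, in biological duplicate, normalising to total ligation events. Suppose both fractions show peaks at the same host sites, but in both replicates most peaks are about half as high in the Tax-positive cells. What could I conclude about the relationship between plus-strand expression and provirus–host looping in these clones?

Let's start with what a peak measures: the share of proviral ligation events that go to one host site. The positions tell us where contacts form, and the heights tell us their relative frequency across the population.

Could the Tax staining create the difference? Only the positive cells bind much antibody, so we should consider it. But we crosslink before permeabilising and staining, and both fractions share the same tube and buffers. To halve most peaks, a little antibody bound to Tax would have to rearrange fixed chromatin or substantially block digestion and ligation at those particular contacts. That is very unlikely, and a general loss of ligation efficiency would largely cancel in our normalisation.

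We should also ask whether the denominator has changed. Because we measure shares, extra contacts elsewhere could lower the peaks. To halve them with no real loss, those extra contacts would have to roughly double the total. We can look for that in the near-viewpoint and trans fractions, but nothing described suggests it, and the viability gate limits random ligation from dead cells.

So we can conclude that, in these clones, plus-strand expression is associated with roughly twofold lower relative contact frequency at most existing provirus–host loops, with no evident change of partner sites. Comparing cells within a clone holds the integration site constant. We cannot yet say whether transcription weakens looping or less-looped proviruses fire more readily. Testing whether transcriptional inhibition restores the peaks would help separate those explanations.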